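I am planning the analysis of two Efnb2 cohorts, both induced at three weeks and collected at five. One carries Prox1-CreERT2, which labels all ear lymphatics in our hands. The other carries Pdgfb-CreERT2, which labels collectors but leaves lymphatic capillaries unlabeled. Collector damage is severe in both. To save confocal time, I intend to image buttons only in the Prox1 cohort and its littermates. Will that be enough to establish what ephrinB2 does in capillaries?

The capillaries you plan to skip are the most informative ones. They keep Efnb2 but discharge into damaged vessels, and that alone can disturb buttons within your two-week window under ordinary housing. In the Prox1 cohort, local gene loss and collector damage occur together, so their effects cannot be separated.

Image blind-ended capillaries in both cohorts and in each line's tamoxifen-treated control littermates. With genotypes concealed, record button length, spacing and orientation, then calculate each mouse's fraction of buttons outside the control range. Look for irregular patterns, as conversion into orderly zippers has not been demonstrated. Existing evidence is limited to images, so use a pilot to estimate how many junctions are affected.

Abnormal buttons in both lines would mean that the Prox1 phenotype cannot establish a capillary requirement, though one might coexist with the indirect effect. Normal buttons in the Pdgfb line, with comparable collector damage, would weaken the indirect explanation. To demonstrate a local function directly, delete sparsely or only in capillaries, and verify that collectors remain healthy.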